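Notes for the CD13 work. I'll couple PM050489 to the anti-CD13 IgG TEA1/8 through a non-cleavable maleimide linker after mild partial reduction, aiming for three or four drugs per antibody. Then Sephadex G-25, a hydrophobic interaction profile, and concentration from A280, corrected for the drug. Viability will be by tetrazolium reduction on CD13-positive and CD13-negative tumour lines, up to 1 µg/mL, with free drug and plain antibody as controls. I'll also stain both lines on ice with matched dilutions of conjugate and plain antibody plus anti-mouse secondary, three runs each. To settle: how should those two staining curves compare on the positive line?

Let's imagine that the conjugate misleads us despite a good hydrophobic interaction profile and well-behaved free drug and plain antibody. None of those shows that the binding site survived coupling, so could the drug block or distort it? Mild reduction opens the interchain disulfides, at the hinge and between the heavy and light chains. These lie well away from the antigen-binding loops, while the buried disulfides within the variable domains normally stay intact. Noncovalent contacts keep the chains together. At three or four small drugs per antibody, substantial loss of binding is unlikely, and our staining comparison would reveal it.

What the staining can't separate is weaker binding from weaker detection or a wrong concentration. Could the secondary see the conjugate less well? A typical polyclonal anti-mouse recognises many epitopes, so a few modified cysteines should hide very little. Could we have mismatched the doses? G-25 removes free drug-linker, and we correct A280 for the attached drug. A residual error of roughly 10 to 20% would barely move a curve on a logarithmic axis, whereas a convincing shift would need to be around twofold. Staining on ice also suppresses internalisation and drug action, so neither should separate the curves.

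We should therefore expect the two curves on the CD13-positive line to essentially overlap, with similar half-maximal concentrations and plateaus within run-to-run scatter. Both reagents should stay near background on the negative line. That would show that conjugation has preserved CD13 binding.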